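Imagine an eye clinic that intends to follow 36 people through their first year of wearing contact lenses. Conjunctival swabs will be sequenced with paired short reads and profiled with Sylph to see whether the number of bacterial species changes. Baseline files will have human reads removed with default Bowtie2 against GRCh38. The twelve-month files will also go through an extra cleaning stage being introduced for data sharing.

**1. Why would a lower count at twelve months not implicate the lenses?**

The filter changes along with the visit. In nasal reads with that baseline cleaning, a strict extra pass alone removes roughly two of every three detected species, with little shift in overall composition. That result is not established for the eye, so the clinic needs its own estimate.

**2. How should it get that estimate?**

It should start with 5 to 10 baseline files and the filter recommended for sharing: Bowtie2 `--very-sensitive-local`, T2T-CHM13 as reference, mates aligned separately, and both discarded if one aligns. After profiling both versions identically, it should divide each new count by the original. A ratio well below one shows a filtering effect, although it does not reveal which count is correct.

**3. What makes the comparison between visits fair?**

Both visits must receive identical host removal. The clinic should keep the default-cleaned files from both, prepare strict files from both for sharing, and calculate each person's change within one version, stating its settings and reference.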